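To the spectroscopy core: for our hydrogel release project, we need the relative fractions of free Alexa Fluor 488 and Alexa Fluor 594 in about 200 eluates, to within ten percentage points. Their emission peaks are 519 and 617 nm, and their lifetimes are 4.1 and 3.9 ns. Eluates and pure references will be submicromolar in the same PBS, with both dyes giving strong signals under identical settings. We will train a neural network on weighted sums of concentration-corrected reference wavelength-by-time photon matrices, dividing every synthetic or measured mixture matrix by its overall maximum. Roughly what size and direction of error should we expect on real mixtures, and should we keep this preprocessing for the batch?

The first thing to consider is whether two different compositions could give the same normalized matrix. Dividing by the overall maximum discards absolute intensity, but it scales both dyes by the same factor, so their ratio survives. The lifetimes are too close to help much, but emission peaks 98 nm apart provide ample separation, and the red tail of Alexa Fluor 488 is already represented in your reference.

Unequal brightness could also masquerade as unequal abundance. That would happen if each pure reference were scaled to its own maximum before mixing, because the training weights would then describe signal fractions. You are instead summing concentration-corrected references and normalizing afterward. With identical settings and the same PBS, differences in excitation, quantum yield and detector response enter the synthetic and measured mixtures alike, so the weights remain molar fractions.

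Real mixtures would still look too red if energy transfer or reabsorption removed green photons. Free dyes at submicromolar concentration are typically more than 100 nm apart, far beyond the few nanometers needed for transfer. Absorbance at the green emission peak is at most a few hundredths over a centimeter, which would shift a fraction by about a percentage point at worst. Neither effect threatens your tolerance.

Finally, the maximum is itself a noisy bin, but with strong signals its fluctuation is small and rescales the whole matrix without changing the balance between bands. Ordinary reference concentration errors are similarly tolerable, since a 5% error in relative calibration moves an equal mixture by only about 1.2 points.

Keep this preprocessing and run the batch as planned. Expect errors of a few percentage points, roughly one to three, with no consistent direction introduced by the normalization. That range is an estimate, but I am confident that the method suits your ten-point requirement.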